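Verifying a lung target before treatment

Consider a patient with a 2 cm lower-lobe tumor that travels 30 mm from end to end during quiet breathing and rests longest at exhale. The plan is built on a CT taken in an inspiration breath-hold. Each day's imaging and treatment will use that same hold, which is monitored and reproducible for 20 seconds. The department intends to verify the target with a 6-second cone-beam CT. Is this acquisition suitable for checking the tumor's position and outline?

The 6-second acquisition is suitable. Fast cone-beam CT becomes unreliable when it is asked to show the whole path of a target that moves far and spends little time at one end. In lung phantoms with a small target and large, exhale-weighted motion, the contourable envelope can collapse to little more than the target itself. A free-breathing internal target volume therefore needs a check against 4DCT or a scan of about 60 seconds.

This patient, however, is imaged and treated in the same reproducible breath-hold. The 30 mm excursion takes place during neither procedure, so there is no breathing envelope for the image to capture. An outline about the size of the tumor is the correct result. The short acquisition also fits comfortably within one hold, whereas a minute-long scan would not.

Coach the patient to the planned level, confirm that the hold is steady, and acquire the image. Register it to the breath-hold planning CT, check the tumor against its planned contour, and correct the couch position as usual. Use the fast scan for daily verification.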